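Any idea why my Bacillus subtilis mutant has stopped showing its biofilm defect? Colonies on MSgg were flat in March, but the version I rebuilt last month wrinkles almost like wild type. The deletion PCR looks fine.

My best bet is that the two strains differ somewhere besides your deletion. The rebuild may carry a suppressor, often in sinR, which readily restores wrinkling. Alternatively, the March strain was flat because of a second mutation, especially if you moved the deletion from 168 into 3610, since defective lab-strain alleles can come along. The other candidates are a changed MSgg batch or a surviving copy of the gene.

Streak both mutants and their parents from the freezer, spot 2 µL of each on the same fresh MSgg, and compare after three days at 30 °C. If both mutants now wrinkle, suspect the conditions, remake the iron and manganese stocks, and standardize plate drying. Also run a PCR with primers inside the gene, since a correct junction can hide an intact copy.

If only the March strain is flat, transduce each marked deletion into fresh wild type with SPP1 and score about six isolates apiece, or rebuild independently if it is markerless. Consistently flat colonies point to a suppressor in last month's strain, so sequence sinR. Consistently wrinkled ones mean the original defect probably wasn't due to your gene. For mixed results, sequence both genomes and the parent.

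Before relying on either strain, check that a copy of the gene at amyE restores wrinkling to the flat one.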